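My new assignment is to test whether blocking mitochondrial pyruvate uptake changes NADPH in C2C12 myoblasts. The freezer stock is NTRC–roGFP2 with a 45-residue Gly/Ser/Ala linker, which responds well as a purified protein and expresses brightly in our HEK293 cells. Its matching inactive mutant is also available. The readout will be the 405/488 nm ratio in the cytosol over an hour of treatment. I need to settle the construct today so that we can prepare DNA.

Does the linker need changing? Its 45 residues can stop this sensor from accumulating inside mitochondria or chloroplasts, and for those destinations I would shorten it to 30. Here, though, the drug acts on mitochondria while the measurement is in the cytosol. The sensor never has to be imported, and the long linker works well where it is made. Shortening would gain me nothing. I will use the freezer construct unchanged, transfect its inactive mutant in parallel, and record with the usual calibration and time-matched untreated cells.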